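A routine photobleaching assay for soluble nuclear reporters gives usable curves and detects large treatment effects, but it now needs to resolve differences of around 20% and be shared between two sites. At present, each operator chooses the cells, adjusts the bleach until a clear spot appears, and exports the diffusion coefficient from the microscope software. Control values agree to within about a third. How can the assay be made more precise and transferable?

Start by fixing the bleach and replacing the microscope's diffusion coefficient with one shared analysis. Adjusting the bleach by eye is probably your largest avoidable error, because soluble proteins move during the pulse and widen the spot. A 10% radius error alone shifts D by about 20%.

Use one geometry, such as a 1 µm radius circle, and a fixed pulse of about 20 ms or less. Set power at each site to give the same depth, around 40 to 50%, and image every 10 to 20 ms. Match objective NA, pinhole and temperature, and agree rules for expression level, nuclear size and avoiding nucleoli.

Have the script read pixel sizes and timestamps, subtract background, normalise to the whole nucleus and fit a diffusion model that simulates the actual pulse and imaging delay, matched to the measured post-bleach profile. If either microscope is too slow, use a half-nucleus bleach with a model that includes nuclear shape.

Fit one component first. A slow pool of a few percent bleaches disproportionately and can lower the fitted D. Whether free fluorescent protein has one is disputed, so check each condition's averaged residuals, especially early frames. Add a slow pool only if it removes a reproducible mismatch, then compare fast D and slow fraction separately.

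Run the same free GFP line every session, interleave blinded controls and treatments, and report ratios to same-day controls. Begin with 15 to 20 cells per condition on each of four to six days, treating days as replicates and adjusting numbers once you know their scatter.

Before launch, swap raw files to check the analysis, then measure one cell batch at both sites. Aim for agreement within 10%.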